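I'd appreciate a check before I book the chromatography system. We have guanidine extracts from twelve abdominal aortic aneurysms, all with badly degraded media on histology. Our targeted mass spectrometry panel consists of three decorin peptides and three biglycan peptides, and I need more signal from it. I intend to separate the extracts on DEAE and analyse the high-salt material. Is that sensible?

Yes. That fraction costs you signal when the peptides lie on fragments cut free of their glycosaminoglycans, as with versican or aggrecan G1 in aneurysms. Your targets are decorin and biglycan, which favour the high-salt peak even in this tissue, so expect a severalfold gain.

Dialyse into pH 7.5 buffer with 150 mM NaCl, run the gradient, and pool the glycosaminoglycan-rich peak around 650–900 mM, locating it with dimethylmethylene blue. Desalt, deglycosylate and trypsinise all samples alike, then inject equal amounts. Include some starting extract as your routine check on enrichment.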